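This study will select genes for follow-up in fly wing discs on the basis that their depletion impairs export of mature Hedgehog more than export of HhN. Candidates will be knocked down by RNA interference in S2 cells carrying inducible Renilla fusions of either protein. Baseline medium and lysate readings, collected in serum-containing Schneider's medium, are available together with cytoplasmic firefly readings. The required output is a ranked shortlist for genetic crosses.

Ranking will use cholesterol-supplemented cultures, and baselines will be collected again under those conditions. S2 cells depend on external sterol, and serum alone can leave overexpressed Hedgehog incompletely cleaved. The retained precursor depresses apparent export, so a knockdown that merely alters sterol supply could pass as a specific export hit.

A pilot of water-dispersible cholesterol at 0, 0.5×, 1× and 2×, with a carrier control, will identify the lowest dose giving maximal processing in healthy cells. Every well, including HhN wells, will receive that dose for five days before induction and throughout expression. Relief of a shortage should increase full-length processing and secretion without increasing HhN secretion.

For each knockdown, we will calculate R = medium activity/lysate activity and normalize it to control RNA, using firefly activity to flag unhealthy wells. Provisional hits will be blotted to obtain f = processed/(processed + precursor). Priority will go to genes that lower R/f while sparing HhN. This correction assumes equally luminescent forms and release of processed protein only.

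Genes that mainly lower f will be listed separately as processing candidates. Selectivity will not be taken as proof of action on the anchor, since the constructs traffic differently.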